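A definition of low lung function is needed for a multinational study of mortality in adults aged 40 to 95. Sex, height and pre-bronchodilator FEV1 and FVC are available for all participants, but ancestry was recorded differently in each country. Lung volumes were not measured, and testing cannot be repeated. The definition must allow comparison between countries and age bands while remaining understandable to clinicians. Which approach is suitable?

I would define low lung function as a pre-bronchodilator FEV1 z score below -1.645 using GLI Global (2022). It needs only age, sex and height, so the inconsistent ancestry coding does not matter, and it extends to age 95. Clinicians know this threshold as the lower limit of normal, or the fifth percentile of healthy people. A cutoff of 80% predicted would label more healthy older people as abnormal, distorting your age comparisons.

Report low FVC in the same way as a secondary definition, and classify obstruction as FEV1/FVC below its lower limit. Call low FVC with a normal ratio a restrictive spirometric pattern, since restriction cannot be confirmed without lung volumes. Likewise, obstruction before a bronchodilator should not be labelled COPD.

For mortality, also model the z score continuously with a spline, because risk extends into the normal range. Adjust for age, sex and smoking, stratify by country, and give absolute risks as well as hazard ratios for each age band. Prevalence will differ between countries partly through body proportions and early-life conditions, so standardise it for age and sex and avoid reading every difference as disease.

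Repeat the age band comparisons with GLI-2012 Other, which also needs no ancestry, and report both if conclusions differ. GLI Global predicts a slower decline in later life, possibly because its ancestry mix changes with age. Low values can therefore look more common in the oldest bands through the choice of reference alone, especially for FVC and in women. Which curve better describes healthy ageing is uncertain.

The main weakness of both is at the oldest ages, where reference data are sparse and the normal range is wide relative to the predicted value. I would therefore prespecify FEV1Q as a sensitivity analysis. It is FEV1 divided by 0.5 L in men or 0.4 L in women, roughly the minimum compatible with survival, and needs no reference equation. It is the better choice if ranking mortality risk becomes the main aim, but it falls with normal ageing and has no established threshold for abnormality. FEV1 divided by height squared is another option if you want size adjustment without an external reference.

Before pooling, apply the same quality criteria everywhere and tabulate exclusions by country and age. Frail people fail spirometry more often, so report their mortality as a separate group.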